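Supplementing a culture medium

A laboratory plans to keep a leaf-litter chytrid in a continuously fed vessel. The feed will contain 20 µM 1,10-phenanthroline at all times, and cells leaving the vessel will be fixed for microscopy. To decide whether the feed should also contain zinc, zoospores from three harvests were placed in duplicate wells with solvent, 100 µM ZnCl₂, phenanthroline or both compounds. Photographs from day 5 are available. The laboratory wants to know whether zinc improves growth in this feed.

Begin by asking what the measurement has to predict. A living but arrested spore covers about as little area as a dead one. When the question concerns survival, photographs taken during exposure can therefore miss protection, and the wells need about four further days in plain medium before a second reading.

Here, however, the cells will spend their whole lives in the chelator. A spore that stays arrested contributes no more growth than one that dies, so the existing photographs measure the property of interest. No recovery phase is needed.

Determine the fraction of each image covered by cells, checking that the objects are sporangia and not precipitate. Then calculate the zinc benefit as the area fraction with both compounds minus that with phenanthroline alone. Test this difference using a beta mixed model with zinc, chelator and their interaction, and a random effect for harvest. Compare zinc alone with solvent to detect toxicity.

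A clear positive difference supports supplementing the feed. It does not identify the chelator's cellular target, because zinc may simply bind the compound in solution.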